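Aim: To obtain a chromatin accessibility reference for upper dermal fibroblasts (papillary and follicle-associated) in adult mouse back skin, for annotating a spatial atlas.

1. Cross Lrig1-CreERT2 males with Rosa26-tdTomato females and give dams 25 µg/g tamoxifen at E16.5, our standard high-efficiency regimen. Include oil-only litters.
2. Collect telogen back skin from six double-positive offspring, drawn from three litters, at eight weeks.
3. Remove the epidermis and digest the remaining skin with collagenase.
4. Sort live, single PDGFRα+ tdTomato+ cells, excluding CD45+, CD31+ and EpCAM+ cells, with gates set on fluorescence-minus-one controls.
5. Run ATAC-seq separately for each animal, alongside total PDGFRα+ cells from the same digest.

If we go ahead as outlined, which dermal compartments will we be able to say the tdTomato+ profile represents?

The sort contains no marker of depth. PDGFRα is expressed by fibroblasts throughout the dermis and by adipocyte precursors, and the digest includes all those layers. The claim to an upper dermal profile therefore rests entirely on which cells recombine after the E16.5 dose and where their descendants end up.

I can set several worries aside. Lrig1 also labels follicle epithelium, but epidermal removal, EpCAM exclusion and PDGFRα selection should deal with that. The oil-only litters will reveal recombination without tamoxifen, telogen collection limits hair cycle variation, and six animals from three litters give reasonable replication.

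The timing troubles me more. Lrig1 is a useful upper dermal marker around birth, but its expression is broader earlier in development, and at E16.5 the upper and lower lineages are still separating. Recombination is permanent and all or nothing, so a deep cell with modest Lrig1 expression can leave descendants just as red as those of a papillary cell. A regimen chosen for high efficiency makes that more likely. I would expect enrichment for upper dermis, with a substantial risk of labelled reticular and hypodermal cells too.

Would anything in the outline reveal this? The oil controls would stay clean, because the unwanted labelling depends on tamoxifen. Replicates would agree, because they share the bias. Comparison with total PDGFRα+ cells could show enrichment, but could not establish purity. The atlas might then assign deep fibroblast peaks to the upper dermis. I also can't assume that follicle-associated cells are well represented, since dermal papillae may be unevenly labelled and resist digestion.

As outlined, I think you could only call this the profile of recovered adult fibroblasts descended from cells expressing Lrig1 around E16.5, with no specific compartment assigned. I am confident of that limit, though less sure how much deep labelling you would get.

I would move induction to a low dose just after birth, when Lrig1 is more restricted. Before sequencing, I would section eight-week skin and count labelled fibroblasts in the papillary, follicle-associated, reticular and hypodermal compartments, then name the reference according to that distribution.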